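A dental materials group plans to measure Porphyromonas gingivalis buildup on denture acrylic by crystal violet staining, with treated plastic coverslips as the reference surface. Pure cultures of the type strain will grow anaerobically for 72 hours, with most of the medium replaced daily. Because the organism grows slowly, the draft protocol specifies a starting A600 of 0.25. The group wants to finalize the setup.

Start at an A600 of 0.01 instead.

**Why use so few cells?** Dense P. gingivalis inocula can leave little or no biofilm on plastic coverslips, while 0.01 establishes despite daily medium replacement.

**Will that hold on acrylic?** That is unknown, and even the coverslip evidence is thin. Test 0.003, 0.01, 0.03, 0.1 and 0.3 on both surfaces with three independent cultures, comparing stain retained after rinsing, minus each material's medium-only blank.

**What if wells turn cloudy but surfaces stay bare?** Suspect failed attachment, and reduce the inoculum before trying to increase it.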